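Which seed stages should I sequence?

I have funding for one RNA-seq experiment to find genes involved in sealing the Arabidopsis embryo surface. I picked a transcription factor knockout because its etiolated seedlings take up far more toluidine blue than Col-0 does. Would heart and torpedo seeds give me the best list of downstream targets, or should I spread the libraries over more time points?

Best answer: Before buying libraries, check that your knockout affects embryonic sealing at all. Its barrier might fail only after germination, leaving you sequencing the wrong period. Isolate undamaged, fully expanded, undried embryos from both lines. Give them one minute in 0.05% toluidine blue plus 0.4% Tween 20, followed by five water washes. Your proposed sequencing stages are too young for this check, since Col-0 permeability only begins dropping around mid torpedo. Go ahead if knockout embryos stain more than equally developed, largely unstained controls. Otherwise, reconsider the mutant.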